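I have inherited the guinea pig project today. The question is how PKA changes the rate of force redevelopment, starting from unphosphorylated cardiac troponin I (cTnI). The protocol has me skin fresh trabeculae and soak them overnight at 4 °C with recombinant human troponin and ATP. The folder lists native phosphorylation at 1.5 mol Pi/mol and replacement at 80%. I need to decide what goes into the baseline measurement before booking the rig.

The natural first move is to trust the exchange and start recording. But even dilution, (1 − 0.8) × 1.5, leaves 0.3, and I could have much more. Fresh skinned muscle probably retains kinases that use ATP to phosphorylate incoming cTnI despite the cold. PKA would then have less left to do.

Could I add inhibitors? They would leave the native phosphate untouched. Could I dephosphorylate first? That gives the kinases all night to reverse my work. The phosphatase has to come last.

So I will mount each trabecula after exchange and remove ATP with three rigor washes. That buffer needs, in mM, 25 imidazole, 153 potassium propionate, 1.5 MgCl₂, 10 EGTA and 1 DTT. Three further washes will use a version with 1 mM MnCl₂ and no EGTA, so the enzyme's manganese stays available. In that version I will apply lambda phosphatase at 3,000 units/mL for an hour at room temperature. Then I will wash three times in relaxing solution, ten minutes each, set sarcomere length and record without delay before adding PKA.

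For Phos-tag Westerns I need fresh, exchanged and treated samples, plus a time-matched control without PKA. Weighting band intensities by phosphate count gives (1P + 2 × 2P)/(0P + 1P + 2P), and I want less than 0.1. I should run standards for both species in case their bands coincide, and check replacement independently through troponin T.

The evidence is thin and comes from rats, so my exchanged sample matters. A value above the dilution estimate would suggest overnight kinase activity here too.

Finally, the treatment can itself slow force redevelopment, and it strips myosin-binding protein C, troponin T and the regulatory light chain. I will compare each muscle with its own treated baseline and avoid crediting everything to cTnI.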